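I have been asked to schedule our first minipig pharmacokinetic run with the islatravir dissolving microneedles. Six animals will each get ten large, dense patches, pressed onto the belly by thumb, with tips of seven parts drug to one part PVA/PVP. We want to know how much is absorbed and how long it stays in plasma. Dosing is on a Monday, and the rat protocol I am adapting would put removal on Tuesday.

I will leave the patches covered until Wednesday, a full 48 hours. These tips are mostly poorly soluble drug, and in live minipig skin they can take two days or longer to dissolve. A Tuesday removal would put most of the dose in the waste bin and less than 1% in the circulation.

The rat protocol is tempting because a day really is enough there, with smaller patches. Even excised piglet skin accepts about a third of the load in that time. Neither tells me how fast tips dissolve on a living minipig.

Two days of wear does dissolve most tips and keeps drug measurable for at least five days, so I need bleeds through Saturday at the earliest. I should expect animals to differ widely, absorbing anywhere from about 5% to 60%.

I also need intravenous data, so that I can divide the dose-normalised area under the patch plasma curve by the intravenous one. Subtracting leftover drug from the load gives only an upper limit. Wednesday removal goes on the calendar.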